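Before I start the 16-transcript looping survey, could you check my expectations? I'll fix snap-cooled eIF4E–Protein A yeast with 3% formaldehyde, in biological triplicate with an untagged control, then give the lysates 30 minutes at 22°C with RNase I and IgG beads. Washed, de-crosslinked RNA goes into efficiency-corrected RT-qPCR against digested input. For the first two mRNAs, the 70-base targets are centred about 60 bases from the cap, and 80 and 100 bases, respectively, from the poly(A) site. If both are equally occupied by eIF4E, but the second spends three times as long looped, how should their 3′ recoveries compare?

An mRNA in this experiment is first chilled and fixed, which slows remodelling and captures some of its end-to-end contacts. It then spends 30 minutes at 22°C being cut while its eIF4E binds the beads. Unfixed loops may open during that wait, lowering recovery. However, both transcripts share the lysate and presumably the same protein bridge, so there is little reason to expect substantially different proportional losses.

To be recovered, the 3′ target must also remain attached to the proteins at the tail, and the second target lies farther away. Cuts within the 70-base amplicon affect input and pull-down alike, so the relevant gaps are about 45 and 65 bases. At a rough cutting rate of once per 200 to 300 bases, those extra 20 bases cost only 6 to 10% of the signal. Even one cut per 100 bases costs just 18%. Erasing a threefold difference would take about one cut per 18 bases, which would also destroy roughly 98% of the amplicons. A hypersensitive site in one gap is possible, but nothing here suggests one.

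The second mRNA should therefore show about three times the 3′ recovery of the first, above background, perhaps nearer 2.7-fold given the spacing. Their 5′ recoveries should be similar, so the 3′/5′ ratios should differ by about the same factor. This measures relative looping rather than the absolute time spent looped, and similarly close target placement is suitable for the rest of the survey.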